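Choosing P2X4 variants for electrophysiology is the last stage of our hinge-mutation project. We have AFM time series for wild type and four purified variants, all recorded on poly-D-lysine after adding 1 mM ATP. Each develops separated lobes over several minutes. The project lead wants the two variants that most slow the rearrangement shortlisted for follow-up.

A shortlist drawn from these movies could rank sensitivity to the coating instead of hinge function.

1. Repeat on bare mica pretreated for 30 minutes with 1 M KCl in 10 mM Tris-HCl, pH 8.0, because loosely held receptors can respond within seconds.
2. Trigger every sample in imaging buffer with 200 µM caged ATP and identical calibrated flashes, so doses match.
3. Track the mobile particles, averaging about ten aligned images per time point to regain detail.
4. Rank delays against wild type, confirming in supported bilayers because evidence on surface effects is limited.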